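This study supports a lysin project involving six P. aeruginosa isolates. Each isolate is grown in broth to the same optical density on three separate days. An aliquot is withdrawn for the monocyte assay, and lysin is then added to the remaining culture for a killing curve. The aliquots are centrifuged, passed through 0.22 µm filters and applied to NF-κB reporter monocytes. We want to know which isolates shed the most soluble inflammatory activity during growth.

Filtration can hide activity when bacteria have been killed with a lysin, possibly because the enzyme binds their components into aggregates that a membrane retains. Here the aliquots are withdrawn before any lysin is added, so such aggregates cannot form in them. Soluble material is also the intended target. We will therefore use the filtrates as planned.

1. Process all aliquots with identical spin conditions and one membrane type. Carry uninoculated broth through the same steps to serve as the vehicle.
2. Plate 100 µL of each filtrate and incubate at least overnight at 37°C. Replace any preparation that yields colonies, because live bacteria can kill the reporter cells.
3. Prepare several dilutions in vehicle. Add 20 µL of each to about 50,000 monocytes in 180 µL, in triplicate, and incubate for 20 hours with antibiotics active against all six isolates.
4. Put vehicle and a known agonist on every plate. Repeat any plate on which the agonist fails to give a clear response.
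5. Measure monocyte viability after reading the reporter. Exclude toxic dilutions, since dying cells would make a potent sample appear weak.
6. Average the triplicate wells, and calculate fold activation as the sample signal divided by the vehicle signal from that plate.
7. Choose a common dilution at which responses lie within the assay's linear range. Dilute further and repeat if the strongest samples saturate the readout.
8. Compare log fold activation by analysis of variance, with isolate as the factor and culture day as a block. Use Tukey's adjustment for pairwise differences. The independent cultures are the replicates.
9. Report each isolate's geometric mean and confidence interval, together with the individual daily values.

The resulting ranking will describe filterable activity shed during growth. The killing curves will be analyzed separately.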